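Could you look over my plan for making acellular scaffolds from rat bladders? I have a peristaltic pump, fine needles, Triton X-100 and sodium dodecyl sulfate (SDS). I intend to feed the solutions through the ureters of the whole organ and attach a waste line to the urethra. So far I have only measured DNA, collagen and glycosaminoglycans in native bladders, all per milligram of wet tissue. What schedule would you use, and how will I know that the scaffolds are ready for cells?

Cut the apex off each bladder and use that opening as your outlet in place of the urethral line. This matters more than fine-tuning the detergents. Urethral outflow lets the organ fill, which tends to leave two to three times as much DNA, thin the wall, and cost half or more of the collagen and glycosaminoglycans. Stretch may injure the matrix while pooled fluid lets DNA settle back, although that explanation is untested.

Here is the order I would work in.

1. Harvest each bladder with both ureters. Hold it at −80°C for at least 24 hours, then thaw it at room temperature.
2. Remove the apex and connect both ureters to the pump with 26-gauge needles.
3. Start at 3 ml/min with nothing restricting the outlet. Clear or enlarge it if you see swelling or standing fluid.
4. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, and 1% SDS for 2 hours.
5. Finish with 24 hours of deionized water.

Treat your first batch as a pilot. Repeat your three assays, and compare DAPI staining and wall thickness with native tissue. You want no visible nuclear material, with matrix content and thickness near normal. A thin wall that still holds nuclei should send you back to the outlet first, since extra SDS in a filled bladder removes little DNA and strips more glycosaminoglycan. Once drainage is good, use the shortest SDS time that clears nuclei, bearing in mind that trading an SDS hour for Triton can leave more DNA without sparing matrix.

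You also need dry weights, because the usual DNA limit of 50 ng/mg refers to dry tissue. Divide each wet value by (1 − water fraction), which multiplies it by five at 80% water. You may need a nuclease step to pass. Finally, test a scaffold extract for cytotoxicity before seeding.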